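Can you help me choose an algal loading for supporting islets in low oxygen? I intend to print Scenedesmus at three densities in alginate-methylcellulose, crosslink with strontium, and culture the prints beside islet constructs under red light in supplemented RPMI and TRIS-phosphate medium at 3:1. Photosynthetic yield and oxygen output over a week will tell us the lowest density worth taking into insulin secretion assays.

A density series is useful only if the algae keep working after transfer. Placed directly in your blend after strontium, Scenedesmus looks normal but does not grow, and has no detectable photosynthetic yield within four days. You could wrongly conclude that all three loadings are too low.

After ten minutes in 70 mM SrCl₂, remove the bath and immediately immerse every print in TRIS-phosphate (TP) medium for five minutes. Only then change to the blend. Time this properly, because a 30-second rinse forfeits about four fifths of normal yield.

Prepare the TP with 0.75 g/L sodium nitrate instead of ammonium chloride, and keep algae and islets from touching. Both precautions come from bench experience, in which ammonium chloride harms the mammalian cells and direct contact harms the algae.

Measure on days four and seven. Soaked algae can take that long to regain normal yield, so earlier readings could lead you to overload the ink. Take forward the lowest density that meets your islets' oxygen demand on day seven.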